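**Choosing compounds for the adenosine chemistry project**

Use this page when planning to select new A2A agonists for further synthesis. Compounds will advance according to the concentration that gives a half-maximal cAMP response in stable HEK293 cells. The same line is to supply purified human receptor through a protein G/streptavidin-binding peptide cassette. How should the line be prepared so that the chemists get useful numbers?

1. Check which end carries the cassette. In stable HEK293 lines, tail-tagged A2A needs about 20 to 30 times more CGS21680 than N-terminally tagged A2A, so good compounds could look weak.
2. Do not rely on antagonist binding or maximal cAMP, because both look satisfactory despite that loss.
3. If using another tag, compare full agonist curves with untagged receptor at similar surface expression, since receptor number also affects potency.
4. With this cassette, screen on the N-terminal fusion, which gives potent responses.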